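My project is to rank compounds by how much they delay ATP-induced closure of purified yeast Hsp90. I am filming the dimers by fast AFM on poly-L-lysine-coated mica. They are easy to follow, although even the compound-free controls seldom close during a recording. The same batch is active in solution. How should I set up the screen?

Move your controls to weakly adsorbing, uncoated mica before ranking anything. Polylysine may restrain the dimers or trap ATP, so longer recordings could merely measure inhibition by the surface. Pretreat fresh mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes, then rinse into assay buffer and adsorb the protein. Uncage ATP while scanning, accept some wandering, and align and average about ten dimers per time point. This approach comes from P2X4, and Hsp90 is naturally slow, so compare both surfaces under otherwise identical conditions.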